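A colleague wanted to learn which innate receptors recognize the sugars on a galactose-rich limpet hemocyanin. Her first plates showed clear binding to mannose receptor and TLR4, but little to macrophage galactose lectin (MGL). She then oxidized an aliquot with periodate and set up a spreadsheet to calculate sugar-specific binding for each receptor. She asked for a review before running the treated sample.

Most people would subtract the oxidized signal from the native signal. That assumes the oxidized protein has no usable sugars, and for MGL it will probably give a negative number. Periodate needs vicinal diols, so 3-substituted galactose and GalNAc survive, and damage to their outer neighbors may make them easier to reach.

She should expect oxidation to weaken mannose receptor and TLR4 binding while strengthening MGL binding, perhaps substantially. The exposure mechanism is unproven, so she should check the direction across several periodate concentrations.

I recommend dropping the subtraction and plotting native, mock-treated, oxidized, and PNGase F-digested protein side by side. The enzyme will probably reduce the first two signals and leave MGL where it started. It too is incomplete, since it spares O-glycans and N-glycans with core α1-3 fucose.

If MGL binding climbs, she should reduce leftover aldehydes and confirm that EDTA and free GalNAc inhibit binding in the oxidized wells. Her report should describe both treatments as partial, and should not infer glycan independence from a surviving signal.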